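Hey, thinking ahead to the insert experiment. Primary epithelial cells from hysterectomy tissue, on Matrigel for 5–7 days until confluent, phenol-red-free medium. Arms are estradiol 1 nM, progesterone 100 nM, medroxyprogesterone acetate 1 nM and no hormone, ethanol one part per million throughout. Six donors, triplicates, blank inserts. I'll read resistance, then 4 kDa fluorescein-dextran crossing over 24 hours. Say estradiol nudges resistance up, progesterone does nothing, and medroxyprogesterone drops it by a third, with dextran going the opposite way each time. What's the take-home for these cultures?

Following the dextran from the top chamber, some could stick to Matrigel or plastic, enter cells, or cross by transcytosis. Losses to the insert should be similar across arms, and cellular transport is usually small beside paracellular passage at 4 kDa. To mislead you, it would have to change with each hormone in just the way that mirrors resistance, which independently measures ion passage. That is unlikely, and your blanks show how much the support itself restricts crossing.

The hormones can go missing too. Progesterone can adsorb to plastic and be metabolised by the cells, while medroxyprogesterone acetate is more stable. But starting at 100 nM, you would need to lose roughly 99% to fall to around receptor affinity. That seems unlikely to persist with ordinary medium changes, although the null result applies only to this dosing. The two steroids also differ in receptor activity, so they need not agree.

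The take-home is that medroxyprogesterone acetate at 1 nM weakens the barrier in these cultures, lowering resistance by a third and increasing dextran leak. Estradiol modestly tightens it, and progesterone has no detectable effect at the dose added. These readouts do not identify the receptor involved or distinguish altered junctions from some cell loss.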